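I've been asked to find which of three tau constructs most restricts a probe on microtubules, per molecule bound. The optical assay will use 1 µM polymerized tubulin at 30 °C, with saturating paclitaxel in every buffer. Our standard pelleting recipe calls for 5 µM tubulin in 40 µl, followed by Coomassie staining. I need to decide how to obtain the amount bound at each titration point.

Most people would first ask whether dilute microtubules will fall apart, but the paclitaxel is there to hold them together. What catches my attention is that the standard recipe would have me characterize binding at one polymer concentration and use it at a fifth of that. A fitted affinity and capacity summarize a complicated surface under particular conditions. They may not travel, and whatever I divide by them inherits the error.

Actin gives some reason for caution. One myosin-binding protein C fragment can bind about half as much as predicted after such a dilution, while a related fragment stays on its curve. That is thin evidence with no known mechanism, so for tau I have only a suspicion, with no assured size or direction. If I did overcount one construct, though, it would look feeble per molecule, and I might credit the missing domains with a mechanical role they don't have.

I can settle this by measuring each construct's occupancy in the optical assay's own conditions. I'll pellet 200 µl reactions at 1 µM tubulin, keeping the usual mass of polymer, with the same probe, paclitaxel, buffer and temperature. All three constructs get the full titration, since agreement for one says nothing certain about the others. I'll allow for tau depletion when fitting, but that bookkeeping cannot tell me whether constants transfer. The amounts bound in my comparison will come from these dilute spins.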